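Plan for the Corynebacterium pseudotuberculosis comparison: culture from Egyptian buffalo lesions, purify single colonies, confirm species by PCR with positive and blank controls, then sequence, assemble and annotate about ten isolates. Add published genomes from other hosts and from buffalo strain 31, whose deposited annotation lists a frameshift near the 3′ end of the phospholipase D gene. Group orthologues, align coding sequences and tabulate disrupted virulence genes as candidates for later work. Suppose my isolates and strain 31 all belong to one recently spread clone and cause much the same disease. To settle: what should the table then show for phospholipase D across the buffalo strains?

Let's separate the bacteria from their sequence records. A recently spread clone should nearly always carry the same phospholipase D allele, so we might expect strain 31's frameshift in every buffalo isolate. But our only evidence for that frameshift is one deposited annotation. A single miscalled insertion or deletion, especially in a homopolymer, would create it, and reannotating the same assembly would preserve the error.

Now we weigh the alternatives. Phospholipase D is a major virulence factor in this species, and all these strains cause much the same disease, which favours a working enzyme. That doesn't prove the gene is intact, because a change near the 3′ end could spare activity. Strain 31 could also have acquired its own mutation, perhaps in culture. Still, false frameshifts are common enough in older assemblies, and true differences within a young clone rare enough, that an error is the more economical explanation.

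We should therefore expect an intact phospholipase D gene in the new isolates, with strain 31 the lone apparent exception if we use its deposited sequence. We should mark that entry as an unverified, probable sequencing error before treating it as a candidate. To settle it, we can inspect the raw reads and Sanger sequence across the site in strain 31, using synergistic haemolysis with Rhodococcus equi to check activity. If our isolates show the frameshift too, we should confirm it with a different sequencing chemistry, since one platform can repeat the same mistake.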